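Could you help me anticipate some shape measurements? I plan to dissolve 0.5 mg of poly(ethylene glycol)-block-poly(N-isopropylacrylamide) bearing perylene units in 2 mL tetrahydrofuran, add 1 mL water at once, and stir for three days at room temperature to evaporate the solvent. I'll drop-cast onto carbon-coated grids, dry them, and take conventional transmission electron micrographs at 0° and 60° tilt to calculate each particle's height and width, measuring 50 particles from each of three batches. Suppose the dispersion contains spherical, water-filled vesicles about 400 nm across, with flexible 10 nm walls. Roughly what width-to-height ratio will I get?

We start with spheres, whose ratio is 1, but the microscope sees what remains after drying and exposure to vacuum. With a 200 nm radius and a 10 nm wall, about 86% of each vesicle is enclosed water. To stay spherical, the shell would have to resist capillary forces as that water leaves, and a flexible wall will instead collapse onto the carbon.

Two walls lying together give us a height near 20 nm. The width would range from about 400 nm, if the shell folds inward, to about 570 nm, if it spreads flat with its area conserved. Wrinkles and rims would add some height.

Can our tilt resolve that? Treating the particle as a spheroid, we find that a 500 nm width projects to about 251 nm at 60°, compared with 250 nm for zero thickness. Small outline errors will therefore dominate the calculated height.

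We should expect pancakes with a real ratio of roughly 20 to 30, and scattered calculated values, often nearer 5 to 10 or indeterminate. All three batches could agree on flattening even though the dispersed vesicles are spherical. We would need cryo-TEM with tilting for their native shape, and AFM for their dried height.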